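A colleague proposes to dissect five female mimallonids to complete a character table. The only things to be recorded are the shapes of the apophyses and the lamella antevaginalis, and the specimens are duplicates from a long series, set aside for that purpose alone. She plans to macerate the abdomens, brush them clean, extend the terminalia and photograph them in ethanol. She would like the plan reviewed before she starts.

The plan is sound for these characters. The order of cleaning, extension and photography becomes a concern when a description depends on loose material held in the terminalia. In Micrallo minutus, for instance, a pouch beside the papillae anales can be packed with unattached setae, and most are lost when the final segment is extended. An image made afterward understates what the pouch held.

Her table, however, asks only for the shapes of the apophyses and the lamella antevaginalis. These are sclerotized parts of the female's own body, and their outlines are the same whether loose setae stay or go. Cleaning and extension will make them easier to see. Photographing each intermediate stage and counting shed setae would not alter any entry in the table.

She can therefore follow the routine sequence.

1. Label each abdomen so that it remains associated with its pinned specimen.

2. Macerate it by the laboratory's usual method until the soft tissue clears, and then rinse it.

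3. Brush away scales and debris, taking care around the slender apophyses.

4. Extend the terminalia gently under the microscope until both pairs of apophyses and the lamella are plainly visible.

5. Steady the preparation in ethanol under glass, without pressing hard enough to distort the lamella.

6. Photograph all five in the same orientations, using focus stacking where a single frame cannot keep the structure sharp.

7. Score the shapes, check any doubtful outline under the microscope, and store each preparation with its label.

Of these steps, consistent positioning deserves the most attention, because a tilted plate or a foreshortened rod can appear to differ in shape from an identical one lying level. She should go ahead as proposed and score the characters from the cleaned, extended preparations.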